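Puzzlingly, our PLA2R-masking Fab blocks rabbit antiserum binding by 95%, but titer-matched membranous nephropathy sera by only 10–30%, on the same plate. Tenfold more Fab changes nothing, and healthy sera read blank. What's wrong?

Probably nothing is wrong with the assay. Your Fab most likely covers what the rabbit recognizes but only part of what patients do. Matching titers doesn't match epitopes, and the failure of tenfold more Fab argues against inadequate dose or affinity. I'd consider these causes, in order.

1. Patients bind additional domains. Nearly all recognize CysR, and many also recognize CTLD1, CTLD7 or CTLD8. Covering those takes a combination of blockers.

2. The Fab misses the dominant human epitope, even if it binds the right domain. You would need a new Fab, selected by competition with patient IgG.

3. Your anti-human secondary detects the Fab, if it is human or humanized, and hides real blocking. A Fab-only well will reveal this, and an Fc-specific or anti-IgG4 secondary fixes it.

Run that control first, since it's easiest. Then preincubate individual sera, diluted into the linear range, with excess soluble CysR or a longer N-terminal fragment, and test them on full-length PLA2R. If CysR removes most of the signal, your Fab is missing the key site. If much remains, you need other domains covered. Keep the fragments nonreduced, because the patient epitopes depend on disulfides.

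From here on, screen with patient sera and keep the rabbit antiserum as a plate control. If no small Fab combination works, consider a soluble PLA2R decoy.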